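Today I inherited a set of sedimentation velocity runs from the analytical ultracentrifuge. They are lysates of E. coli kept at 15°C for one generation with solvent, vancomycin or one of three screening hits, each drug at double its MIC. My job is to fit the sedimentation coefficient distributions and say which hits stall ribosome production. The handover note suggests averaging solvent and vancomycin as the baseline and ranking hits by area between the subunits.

I should inspect vancomycin separately before averaging anything. An exposure this long and cold can create a species around 40S, possibly from lysis, although that is not well established. Changing the centrifuge does not stop such material from overlapping real 50S precursors, so these areas cannot rank assembly defects. I will request labeled samples taken minutes after dosing, plus preparative fractions. A hit earns the description only if its particle appears early, contains immature rRNA and assembly factors, and passes its label into finished ribosomes after washout. Until then, I will report unidentified particles.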